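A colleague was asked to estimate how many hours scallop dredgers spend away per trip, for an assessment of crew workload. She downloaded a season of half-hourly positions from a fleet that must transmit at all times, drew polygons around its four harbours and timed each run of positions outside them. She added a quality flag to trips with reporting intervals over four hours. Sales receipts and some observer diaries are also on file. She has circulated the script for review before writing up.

Test the reporting gaps for unrecorded harbour visits, and split the tracks there. Units fall silent even under compulsory reporting, and something like one trip in eight can lack a harbour record at one end. When a whole visit is missed, her script counts two trips and the time ashore as one voyage. Her flag leaves that error in place.

For each gap, calculate spare time = gap − (d1 + d2)/v. Here d1 and d2 are the distances to harbour on either side of the gap, and v is steaming speed. A dredger that vanishes 4 nautical miles out and reappears 4 miles out after ten hours has, at 8 knots, nine hours spare. If it was heading in and is now heading out, split the trip. At exposed harbours, also check speed to exclude passing boats. Thresholds are local, so she should tune them for each harbour against known trips.

The revised script should run in this order.

1. Remove positions implying speeds impossible for these dredgers, and tabulate where gaps occur. If those near harbours are negligible, her polygons can stay.

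2. Mark provisional boundaries at a zone around each harbour, using 10 nautical miles where boats approach only to land and less where they dredge or pass.

3. Apply the spare-time test.

4. Corroborate visits with receipts, matched by vessel, dates and fishing area. Replace an impossibly distant port with the one nearest the last position.

5. Carry both ends to the quay. Add distance divided by speed for small zones. For large ones, add the mean gap-free transit for that harbour and direction, or each trip could lose about three hours.

6. Discard fragments of about four records or fewer.

Finally, she should inspect unusually long trips and plot durations against the diaries, allowing about two reporting intervals and remembering that diaries can be wrong. Outings under about 200 minutes are too short for these data.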